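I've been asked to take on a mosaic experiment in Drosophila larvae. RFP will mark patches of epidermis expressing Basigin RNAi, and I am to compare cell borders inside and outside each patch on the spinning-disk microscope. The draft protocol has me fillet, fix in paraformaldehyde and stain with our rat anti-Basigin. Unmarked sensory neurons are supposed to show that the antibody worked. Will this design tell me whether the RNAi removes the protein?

My comparison needs visible signal in the unmarked epidermis, and the draft may not give me any. With this antibody, fixing first can leave epidermal Basigin undetectable while sensory neurons stain. I could have dark borders on both sides of a patch boundary and a control telling me all was well. Neither mosaics nor a spinning disk changes that, since the tissue, antibody and fixative are the same.

Perhaps fixation masks the epitope, or perhaps antibody clusters sparse protein on living cells. Nobody knows, but applying the primary before fixation does give border signal, so I'll reorder the work.

First I'll cover each unfixed fillet with the antibody at 1:100 and leave it for 15 minutes at room temperature, keeping detergent out to protect the membranes. Next come three PBS rinses at 3-minute intervals. Then I'll fix without delay in 4% paraformaldehyde, for 18 minutes at room temperature. Only afterward will I permeabilize, counterstain for RFP and add secondaries. A few fillets will get no anti-Basigin so that I can see the background.

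For permeabilization I'll guess at 0.3% Tween-20. This antibody is said to need it in place of Triton X-100, though the benefit hasn't been established. Simply swapping detergents in the draft would not bring back the epidermal signal.

At the microscope I'll compare borders between two marked cells with borders between two unmarked cells, using identical settings. The live pattern resembles that of GFP protein traps, but its specificity is still open. A drop within patches would support both the stain and the knockdown, whereas no drop could mean weak RNAi or nonspecific binding. I'll be missing intracellular pools, so my claim will cover surface protein only.

I'll keep the mosaic design, stain live and make the neighboring unmarked epidermis my positive control.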